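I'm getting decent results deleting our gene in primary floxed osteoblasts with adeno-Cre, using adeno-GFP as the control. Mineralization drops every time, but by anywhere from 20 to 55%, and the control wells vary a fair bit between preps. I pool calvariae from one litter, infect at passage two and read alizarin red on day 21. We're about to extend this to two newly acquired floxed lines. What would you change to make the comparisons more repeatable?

I'd treat each prep as one paired experiment and tighten viral dose and cell density first. A drop every time suggests a real effect, and much of the spread probably comes from deletion efficiency and how far each prep has mineralized by day 21.

- Standardize the isolation. Use pups of a consistent age, around postnatal day 2 to 4, trim away the sutures, discard the first two digests and pool the next three.
- Titrate each virus lot. Try MOIs of 50, 100 and 300, and take the lowest giving about 90% deletion without cell loss. Match the control by infectious titer and use single-use aliquots.
- Infect in bulk, then replate. Infect at passage one, recover for 48 hours and seed both arms at about 25,000 viable cells per cm², with three or four wells each. This evens out density after any viral toxicity.
- Fix the medium. Reserve one tested serum lot and begin induction at confluence in alpha-MEM with 10% serum, 50 µg/ml fresh ascorbate and 5 mM beta-glycerophosphate. Feed every two to three days and fill the outer wells with PBS.
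- Measure deletion at induction and harvest. Use qPCR for the floxed exon, because undeleted cells can take over in three weeks.
- Quantify at days 14, 21 and 28 in a pilot, then choose a day before the controls plateau. Stain at pH 4.2, extract with 10% cetylpyridinium chloride and read at 562 nm, with parallel wells for DNA content.

Run both viruses on wild-type cells once per lot, since Cre toxicity can itself reduce mineralization. For each new line, also sequence the insertion junctions and confirm that uninfected floxed cells make as much protein as wild-type cells, under conditions that induce it. An insertion occasionally disrupts splicing without Cre, leaving the GFP controls already deficient and masking the effect of deletion.

Aim for four to six independent preps per line, analyzing log Cre-to-GFP ratios with the prep as your replicate. Include your original line in each batch as a reference. If controls still wander, freeze large pools from several litters at passage one, after checking that they mineralize once thawed.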